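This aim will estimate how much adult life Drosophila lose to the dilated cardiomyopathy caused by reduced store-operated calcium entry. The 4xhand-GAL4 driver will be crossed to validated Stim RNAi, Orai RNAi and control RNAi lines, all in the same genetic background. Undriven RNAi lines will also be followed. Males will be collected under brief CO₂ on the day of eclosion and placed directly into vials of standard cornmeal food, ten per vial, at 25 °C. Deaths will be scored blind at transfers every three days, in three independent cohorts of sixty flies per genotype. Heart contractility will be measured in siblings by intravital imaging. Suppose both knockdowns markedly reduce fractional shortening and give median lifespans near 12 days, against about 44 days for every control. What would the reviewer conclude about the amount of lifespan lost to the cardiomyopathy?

A gap of 32 days is far too large for me to blame on scoring every third day, and three blinded cohorts make chance unlikely. The shared background and undriven lines deal with insertion effects, while the control RNAi covers the burden of the driver. Two different knockdowns are unlikely to share an off-target gene. I would accept that reducing calcium entry in the driver's cells both weakens the heart and shortens life.

But does the weak heart cause the deaths? Flies deliver oxygen through tracheae and can tolerate considerable cardiac impairment, so I cannot assume it. The hand regulatory sequences are also active outside the heart muscle, including in pericardial nephrocytes and the wing hearts, the small pumps in the thorax. Stim and Orai would both be knocked down there, and none of the controls would share that injury.

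The wing hearts concern me particularly, given how these flies are housed. They draw haemolymph and cell debris out of the newly expanded wings, and their failure can leave flies flightless, with blistered or poorly matured wings. Such flies, placed straight onto moist cornmeal, could readily become stuck and die. At a transfer up to three days later, each would be scored as an ordinary death. Controls would tolerate the same brief anaesthesia and food, the siblings would still show poor fractional shortening, and the pattern would repeat in every cohort. I do not know that this happens here, but it could produce much of the gap even if the cardiomyopathy cost very little life.

As the reviewer, I would conclude with confidence that the knockdowns cost about 32 days under these conditions, and that the share due to cardiomyopathy is undetermined. Before accepting an estimate, I would ask for daily inspection that records wing defects and trapped flies separately, and for a repeat with a driver verified to be restricted to cardiomyocytes and giving a comparable contractile defect. The lifespan lost in that repeat would be the figure to report.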